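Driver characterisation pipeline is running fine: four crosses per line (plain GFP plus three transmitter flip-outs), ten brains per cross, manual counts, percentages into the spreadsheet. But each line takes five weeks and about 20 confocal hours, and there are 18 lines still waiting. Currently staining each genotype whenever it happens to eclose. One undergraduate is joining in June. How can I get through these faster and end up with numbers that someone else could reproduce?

I'd drop the three flip-outs and use one GFP cross per line, with HCR FISH for ChAT, Gad1 and VGlut. Flip-outs permanently record developmental expression and can label cells outside the plain GFP pattern, so even reproducible counts can give wrong percentages. Check your spreadsheet for totals well above 100%, which suggest overlap, extra cells or both. Lower totals don't rule these out, so report existing results as counts per genotype.

Pilot on two finished lines before June. Image GFP and all three probes together if your confocal separates them, or use two panels, leaving room for a nuclear stain. Check ambiguous cells with GABA antibody, which is also your fallback for that class if FISH proves troublesome. ChAT and VGlut antibodies label cell bodies poorly.

Then cross six lines every two weeks at 25°C. Collect over a fixed window, dissect at five to seven days old and stain together, including one reference line in every batch. Start with six to eight brains per line and image only the cell body regions, at 1 µm steps. At your current scan rate, that is three to four hours per line per panel, with all 18 feasible in about three months.

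Segment the GFP cells with Cellpose, correct by hand and set positivity thresholds using no-probe controls. Report counts per brain, including double-positive and unassigned cells, calculate percentages from that same brain's GFP total, and archive stacks, masks, settings and scripts. Give the undergraduate crosses and blind recounts of a fifth of the brains first, which also tests whether your written protocol works for someone else.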